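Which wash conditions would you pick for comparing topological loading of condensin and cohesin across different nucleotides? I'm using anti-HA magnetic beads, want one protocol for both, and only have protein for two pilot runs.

I'd use 40 mM Tris pH 7.5, 500 mM NaCl, 10 mM EDTA, 10% glycerol, 0.05% Triton X-100 and 0.5 mM TCEP for both. For 10 to 20 µL of beads, do three quick cold 0.5 mL washes, one 60 minute wash at 32°C with mixing, and two rinses in restriction buffer. The warm step matters because without hydrolysis, as with ADP·BeF₃ or ADP·AlF₄, cohesin and loader can encircle DNA in a clamped intermediate. This survives cold salt and releases linearized DNA just like loaded cohesin, but comes apart in prolonged warm salt. Treat these as starting conditions, particularly for condensin, whose retention may be lower and whose intermediates may behave differently.

Use the first pilot to set stringency. Load each protein with no nucleotide, ATP or ADP·BeF₃, including loader for cohesin. Split each reaction between cold 500 mM, warm 500 mM and warm 750 mM washes. Choose the mildest warm condition that brings cohesin's analog signal near background and gives both proteins a clear ATP signal. Save the warm supernatants and blot the beads for HA, so you can distinguish DNA release from protein leaving the antibody. Reading DNA by qPCR lets you keep the aliquots small.

Spend the second on your full nucleotide panel with that wash, splitting each sample between a single-cutter digest and a mock digest. Follow with a 500 mM salt rinse and measure bound and released DNA. Count the linearization-dependent release, normalized to recovered protein, and include beads without protein. Don't skip the rinses before digestion, since leftover salt and EDTA inhibit cutting.

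If condensin loses its ATP signal, drop to 300 to 400 mM NaCl for both, provided linear DNA and cohesin's analog signal still wash off. Choose 750 mM if background is the problem, or cold washes with analog and magnesium instead of EDTA if you want the intermediates. Compare each protein with its own ATP value, since the two may survive washing differently. Establishing which compartment holds the DNA would ultimately take interface crosslinking and an SDS challenge.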